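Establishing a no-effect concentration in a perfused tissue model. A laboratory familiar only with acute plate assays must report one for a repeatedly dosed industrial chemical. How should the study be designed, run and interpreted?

Run a repeated-dose concentration response study, and report the highest concentration without an adverse effect alongside a benchmark concentration, which depends less on dose spacing. Unless the recipient specifies otherwise, 14 days is a sensible starting duration.

1. Establish that untreated tissue stays stable for the full period. Practise priming and sampling, since bubbles and leaks commonly cost newcomers devices.
2. Perfuse the chemical through a cell-free device and measure what emerges. Tubing and PDMS can absorb hydrophobic chemicals, and volatile ones escape. Calculate the dead volume so you know when dosing arrives.
3. Run a range finder for about a week, at tenfold steps downward from the acute toxic concentration. Repeated exposure often acts at much lower levels.
4. Choose six or seven concentrations about threefold apart, spanning no effect to clear injury. Include a positive control and matched vehicle, ideally at 0.1% DMSO or less. Use about four randomised devices per group, with extra vehicle controls, in three independent runs.
5. Define adversity beforehand using one tissue function, such as barrier integrity or albumin secretion, one injury marker, and final viability and cell count in the devices at every concentration. The marker alone cannot establish no effect. In kidney tubule chips, for example, some chemicals kill cells without raising KIM-1, even when the positive control raises it. A 20% functional loss is a reasonable threshold if it exceeds control variation. Set exclusion rules now too.
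6. Collect baseline effluent, renew dosing solutions daily or as stability allows, and sample and image every two days. Measure inlet and outlet concentrations early, midway and at the end.
7. Analyse devices as the experimental units, accounting for run. Compare with vehicle using Dunnett's test and fit concentration response curves. Check confidence intervals, because a nonsignificant result may just be noisy, and check cell counts, because lost cells stop releasing markers.

Report the no-effect and lowest-effect concentrations and the benchmark's lower confidence limit for the most sensitive adverse endpoint, stating duration and measured exposure. If every concentration causes harm, test lower. If none does and exposure is confirmed, report no detectable effect up to the highest tested. Deriving a safe human dose requires separate kinetic modelling and uncertainty factors.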